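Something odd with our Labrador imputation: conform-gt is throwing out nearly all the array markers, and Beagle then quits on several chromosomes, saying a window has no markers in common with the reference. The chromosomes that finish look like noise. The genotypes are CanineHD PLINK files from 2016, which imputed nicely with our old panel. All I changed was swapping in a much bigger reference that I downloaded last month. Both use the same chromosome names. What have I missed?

My best bet is a genome build mismatch. Your 2016 genotypes are probably on CanFam3.1, while many newer panels, including Dog10K, use UU_Cfam_GSD_1.0 (canFam4). Chromosome names match, but positions don't.

1. Confirm the panel's assembly from its documentation or VCF contig lengths, and compare a few SNP positions with your .bim.
2. Convert to VCF, setting REF from the CanFam3.1 FASTA and resolving any Illumina TOP strand coding.
3. Lift over with Picard LiftoverVcf, the matching UCSC chain and RECOVER_SWAPPED_REF_ALT=true, watching for "chr" prefixes. Changing positions alone misses strand reversals.
4. Drop unmapped, duplicate, A/T and C/G SNPs, then rerun conform-gt on one chromosome. Most markers should survive.

If the panel is CanFam3.1, check whether your map is CanFam2. Rerun the chromosomes that finished too, since they probably relied on chance matches.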